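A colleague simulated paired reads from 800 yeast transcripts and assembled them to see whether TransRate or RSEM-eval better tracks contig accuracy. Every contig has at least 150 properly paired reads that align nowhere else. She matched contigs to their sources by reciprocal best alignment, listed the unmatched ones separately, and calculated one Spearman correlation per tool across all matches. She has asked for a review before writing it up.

Scores like these arise from mapping reads back to an assembly and judging each contig by the reads assigned to it. Reads that fit several contigs are allocated probabilistically, so a correct contig lying within a longer one can be left with nothing and sink to the lowest score. When many do, they can determine which tool correlates better with accuracy, and the comparison needs reporting both with and without them.

Here, every contig has plenty of reads that no other contig can claim. None can have been emptied by a competitor, so her single analysis over all matches is appropriate. Any low scores belong in it as part of the grading being tested.

She should go ahead, measuring accuracy as F = 2PR/(P + R), with P the fraction of the contig that is correct and R the fraction of the transcript correctly recovered. Ties take average ranks. The write-up should give the matched and unmatched counts, both correlations, and a paired bootstrap interval for their difference, with the conclusion limited to this assembly.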